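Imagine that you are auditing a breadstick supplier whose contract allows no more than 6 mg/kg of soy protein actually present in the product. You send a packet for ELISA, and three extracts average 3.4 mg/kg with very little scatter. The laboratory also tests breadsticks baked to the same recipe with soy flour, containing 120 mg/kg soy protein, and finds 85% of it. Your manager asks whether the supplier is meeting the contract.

Most of us would divide 3.4 by 0.85, get 4.0 and say yes. The weakness is that we have borrowed a recovery from twenty times the contract level. Matching the food and the oven does not make recovery independent of concentration. For egg in cookies, expect that it may slip from about four fifths at high levels to little over a third at traces, with excellent repeatability throughout. The evidence is slim, the cause is unsettled, and soy needs its own check. But divide 3.4 by 6, and you see that recovery below 57% would reverse our verdict.

So we withhold approval and bake standards around the decision. We stir diluted soy flour into dough for roughly 3, 6, 12 and 30 mg/kg, plus a blank, calculating soy protein on the weight after baking. We extract each repeatedly beside the sample. If recovery varies, we interpolate between the adjacent standards. A reading halfway between theirs means a content halfway between theirs.

Finally, we prepare another 6 mg/kg standard independently. The supplier passes only by reading below it by more than the measurement uncertainty.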